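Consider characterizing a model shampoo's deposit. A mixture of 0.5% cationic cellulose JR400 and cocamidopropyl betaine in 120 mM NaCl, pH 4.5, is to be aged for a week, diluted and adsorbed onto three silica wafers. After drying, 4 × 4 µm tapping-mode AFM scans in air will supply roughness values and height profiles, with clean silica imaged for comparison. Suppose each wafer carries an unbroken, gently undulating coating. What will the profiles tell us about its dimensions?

An AFM tip records height relative to other points in the same scan. With an unbroken coating, it never reaches the silica, so even the deepest valley lies on an unknown depth of material. The clean wafer supplies a roughness comparison, but no shared height zero. Thin and thick films could therefore give identical profiles. Measuring thickness would require scratching down to the silica and scanning across the step, or using ellipsometry. As planned, the profiles will give the height, width and spacing of the dried surface's undulations, along with its roughness, but they will not give the coating's thickness or the amount deposited.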